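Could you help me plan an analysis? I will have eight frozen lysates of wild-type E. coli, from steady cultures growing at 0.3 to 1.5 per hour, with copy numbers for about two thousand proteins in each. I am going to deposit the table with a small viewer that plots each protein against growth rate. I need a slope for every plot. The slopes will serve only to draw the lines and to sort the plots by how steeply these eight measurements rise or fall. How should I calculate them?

Ordinary regression on your own table will do this job.

More work is needed when a slope is meant to say how a gene generally responds to growth. In E. coli and B. subtilis, slopes often differ between datasets, sometimes in direction, so that kind of claim calls for fitting independent datasets separately and comparing them. Your slopes only draw and order lines through the eight measurements on screen. Another laboratory's values could not change which of your plots is steepest, whatever causes datasets to differ.

Here is the plan.

1. Match the protein identifiers to one reference genome. Divide each copy number by the total for its lysate, so that every plot shows a copy fraction.

2. Fit proteins detected in at least four of the eight lysates. Display the others as points without a line.

3. Add a pseudocount close to your smallest detected fraction, so that zeros have a logarithm. A value of 10⁻⁸ works.

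4. For each protein, fit ln(fraction) = a + k × growth rate by least squares. Store the intercept a, the slope k and its standard error. Since your rates are per hour, k is in hours.

5. Run the fits again with zeros treated as missing. If a slope changes substantially, flag its plot, because the line is being pulled by lysates in which the protein went undetected.

6. Sort by k, and show the standard error beside each value. Draw each line only from 0.3 to 1.5 per hour, with the points visible so that any curvature can be seen.

A suitable caption is "Lines are least-squares fits to the eight deposited samples." You have no need for outside datasets or a consensus slope. Fit the table as soon as it is ready, and build the viewer on those values.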